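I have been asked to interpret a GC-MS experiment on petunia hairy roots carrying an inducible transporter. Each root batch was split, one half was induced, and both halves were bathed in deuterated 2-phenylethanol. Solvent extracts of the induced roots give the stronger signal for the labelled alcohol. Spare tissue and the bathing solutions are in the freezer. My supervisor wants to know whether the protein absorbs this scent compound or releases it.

These signals come from molecules that enter the solvent and vaporise in the instrument. Petunia also stores this alcohol as involatile glycosides, which this run would miss. If conjugation is fast, an exporter could leave the roots with more free alcohol but much less label overall. I do not know how often that happens, so I cannot assign a direction yet.

I will measure the labelled alcohol in tissue extracts and bathing solutions, with and without glycosidase treatment in sealed vials. LC-MS of fed and unfed roots will show which conjugates form and whether digestion removes them completely. Scaling up to moles per vessel gives me free plus bound label in roots (R) and bath (B).

Then I will compare R/(R + B) between halves of matched mass, with inducer-treated vector roots as a further control. I must also check R + B against the dose, because uneven evaporation could resemble transport. If induction lowers retention and adds label to the bath, I will report net release. The opposite would support absorption. Neither outcome identifies the form being carried.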